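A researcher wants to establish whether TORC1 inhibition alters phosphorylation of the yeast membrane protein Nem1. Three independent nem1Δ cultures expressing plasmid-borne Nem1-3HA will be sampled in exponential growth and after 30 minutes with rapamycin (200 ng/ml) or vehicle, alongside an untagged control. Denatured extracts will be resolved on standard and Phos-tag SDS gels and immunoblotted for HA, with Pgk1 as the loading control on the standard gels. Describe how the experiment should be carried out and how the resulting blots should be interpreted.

Let's follow a cell through the experiment. It is growing in selective medium with plentiful nutrients and active TORC1, then receives rapamycin or vehicle and keeps shaking at 30°C. The vulnerable moment is harvest. If it sits in a pellet or is washed in water, TORC1 activity can fall within minutes, making our control resemble the treated sample. We avoid that by adding trichloroacetic acid directly to the culture, to roughly 6–10%, before chilling or spinning. This also stops kinases and phosphatases, preserving the state we want.

Now we follow Nem1 into the gel. Could a slow band reflect another modification or odd migration of a membrane protein? It could, but to mimic our result it would have to respond to rapamycin and be retarded specifically by Phos-tag. That is unlikely, and collapse with lambda phosphatase, prevented by phosphatase inhibitors, would settle it.

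In practice, we sample each culture at OD roughly 0.6–0.8, split it, and sample both halves at 30 minutes. We wash the acid-treated pellets with acetone, bead-beat in urea/SDS buffer and warm to about 65°C to limit aggregation. Aliquots for phosphatase treatment need diluting or exchanging out of denaturant. We keep EDTA out of Phos-tag samples, but soak those gels in it before transfer. The untagged strain identifies background bands, standard gels with Pgk1 show Nem1 abundance and integrity, and loss of Sch9 or Rps6 phosphorylation confirms that rapamycin worked.

We then quantify each Phos-tag species as a fraction of total Nem1 in its lane. A reproducible, phosphatase-sensitive shift towards slower forms with rapamycin, relative to vehicle, means increased phosphorylation, and the reverse means decreased phosphorylation. An unchanged pattern means no resolvable change at 30 minutes. The design answers the question, although a shift won't identify the sites or show that TORC1 acts directly.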